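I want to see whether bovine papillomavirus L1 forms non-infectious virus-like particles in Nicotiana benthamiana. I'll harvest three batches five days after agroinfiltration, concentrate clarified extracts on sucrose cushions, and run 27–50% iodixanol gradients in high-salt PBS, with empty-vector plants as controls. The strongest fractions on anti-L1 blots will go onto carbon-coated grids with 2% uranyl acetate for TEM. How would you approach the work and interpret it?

The first thing I'd look at is diameter, because L1 can form full shells of about 50–60 nm, small shells near 30 nm, or loose pentamers around 10 nm. Could host material pass for the smaller shells? Ribosomes are in roughly that range, and plant or Agrobacterium vesicles can look round in uranyl acetate. To mislead you, though, they would have to show regular capsomer texture, follow the L1 peak and be missing from empty-vector plants. Those controls contain the same host and bacterial material and go through the same purification, so your design already deals with this. Just take their grids from the same densities as the L1 peak, since they will have no blot signal to guide you.

I'd keep extracts cold with protease inhibitors, maintain the high salt, and avoid reducing agents, since disulfides stabilise the shells. Blot across each gradient for L1 at about 55 kDa, expecting assembled material to travel further than free pentamers. Rinse the grids with water before staining, because phosphate precipitates uranyl and iodixanol spoils contrast. Then photograph randomly chosen fields from both groups and measure perhaps a hundred particles per batch.

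Capsomer-patterned shells in the L1-rich fractions of all three batches, absent from the matched controls, would justify concluding that L1 forms virus-like particles. Diameters near 55 nm would fit T=7 capsids, those near 30 nm would fit T=1 particles, and small rings alone would mean you recovered only capsomers.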